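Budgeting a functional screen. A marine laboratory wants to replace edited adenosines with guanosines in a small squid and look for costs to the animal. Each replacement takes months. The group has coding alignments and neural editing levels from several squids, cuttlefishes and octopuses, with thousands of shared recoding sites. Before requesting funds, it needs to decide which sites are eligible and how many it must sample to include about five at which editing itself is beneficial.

The budget depends on the adaptive fraction. Discarding edits that restore ancestral residues seems an easy way to enrich the pool, but useful editing also requires G to be tolerable. The filter can lose good candidates while retaining sites that now prefer G. Estimate the fraction from all sites, one ancestor-to-descendant path at a time.

1. Set the tested descendant aside when calling ancestral editing and filtering for conservation, because a substituted site cannot show editing. Average the levels from two other species that edit the site, at least one descended from the ancestor.

2. Tally nonsynonymous and synonymous sites above 10% editing as N and S, and those below 5% as Nw and Sw.

3. Suppose that editability is worthless, weak sites prefer A, and stronger unwanted editing is removed at least as efficiently. No more than NA = S × Nw/Sw strong sites then prefer A, leaving at least NG = N − NA preferring G.

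4. Obtain nonsynonymous and synonymous A-to-G rates, RN and RS, from ancestral adenosines retained in two other species.

5. Compare observed replacements with NA × RN + NG × RS. This is a minimum because favoured changes should occur at least at the neutral rate.

6. Repeatedly draw all editing and substitution rates from normal distributions with binomial variances, then NA and both substitution counts from Poisson distributions. P is the share of totals at or below the observation.

7. Given a deficit, remove a never-substituting fraction f of N until the simulated median matches the observed count.

Randomly sampling about 5/f shared, strongly edited sites should include five adaptive ones on average. If f were one fifth, that would mean 25 replacements. The calculation cannot say which sites they are.

Laboratories disagree, for unresolved reasons, on whether ancient recoding sites become G less or more often than synonymous edited sites. Before committing funds, vary species sampling and the ancestral editing rule one at a time. Also try other trees and thresholds, and recompute background rates within edited genes, over 200 bases from recoding sites. Budget across the resulting range, remembering that overlapping paths are not independent confirmations.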